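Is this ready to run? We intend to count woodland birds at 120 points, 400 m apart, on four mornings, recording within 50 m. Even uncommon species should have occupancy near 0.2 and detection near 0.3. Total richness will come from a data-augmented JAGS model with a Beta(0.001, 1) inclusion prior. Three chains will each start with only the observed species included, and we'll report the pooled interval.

Double counting is unlikely with points so far apart. I would look instead at starting every chain from the same value of a discrete quantity. If that quantity seldom moves, chains agree because they began together, and immobility passes for precision.

Here the quantity is the sum of the inclusion indicators, and your chance of missing an uncommon bird is only a few in a billion. Indicators can mix very slowly in surveys so complete, plausibly because switching requires a species to occupy none of the points. All three chains could rest at the observed count and give you a tight interval that they had never tested.

So change the plan a little. With this model and prior, near-complete surveys produce the worst R-hat for richness, from above 1.5 to infinity, while sparse ones usually mix better but give wide, often inflated totals. Start one chain with no augmented species included, one with half and one with all. Plot richness for each chain before pooling, and check the hyperparameters on their own. Don't count on extra iterations to reconcile the chains, and state any persistent sticking with the interval.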